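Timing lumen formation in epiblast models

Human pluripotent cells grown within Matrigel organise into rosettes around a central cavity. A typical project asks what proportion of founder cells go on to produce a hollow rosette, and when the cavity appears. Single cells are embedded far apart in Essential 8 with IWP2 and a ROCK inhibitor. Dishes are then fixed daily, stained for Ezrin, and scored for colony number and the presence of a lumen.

Both measurements depend on the founders surviving. A cell that dies after embedding never gets to build a lumen, so early losses lower the apparent rate of rosette formation and leave few structures to time. ROCK inhibition, although adequate on a flat surface, does not prevent enough of this death in sparse gels fed with albumin-free Essential 8.

The remedy is to combine 1% (w/v) serum albumin with 10 µM Y-27632 at seeding. CloneR at 10% can replace the two and performs similarly. Suspend the cells in supplemented medium containing 2 µM IWP2, mix 1:1 with Matrigel, let it solidify at 37°C, and overlay with that medium. Withdraw albumin a day later, but continue IWP2. Lumens should begin to appear around day 3. Report colonies per founder separately from lumens per colony, so that death is not mistaken for failed morphogenesis.

The benefit has not been consistent across laboratories. Before committing to a time course, verify it with triplicate counts for the inhibitor, albumin, their combination and CloneR.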